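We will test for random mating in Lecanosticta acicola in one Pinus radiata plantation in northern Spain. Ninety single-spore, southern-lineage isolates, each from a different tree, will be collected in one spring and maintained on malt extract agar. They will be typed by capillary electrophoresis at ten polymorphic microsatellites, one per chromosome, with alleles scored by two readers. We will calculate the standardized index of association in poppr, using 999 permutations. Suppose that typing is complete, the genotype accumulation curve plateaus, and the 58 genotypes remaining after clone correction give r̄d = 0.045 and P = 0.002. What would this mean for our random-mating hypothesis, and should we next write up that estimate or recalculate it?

The permutation test compares your genotypes with artificial ones having the same allele frequencies but shuffled independently at each locus. Anything that keeps alleles together in the real isolates will separate the two, so it is worth asking what could do that besides the mating system.

Repeated sampling of conidial clones is the obvious candidate, but you used different trees and removed duplicate genotypes. The accumulation plateau indicates that ten loci distinguish those genotypes adequately. Some clonemates differing by one mutation could survive correction, but they would themselves reflect asexual reproduction, and nothing here justifies choosing a collapsing threshold after seeing the result. Physical linkage is excluded by having one marker per chromosome.

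Pooling differentiated populations also creates association. One lineage, one plantation and one spring remove the main routes to that. Recent founders could still leave disequilibrium that recombination has not yet erased, which limits what you can say about its cause without making the estimate wrong.

A fault in typing would enter both the observed and shuffled data. However, single-spore haploid cultures give unambiguous haplotypes, complete typing excludes patterns of missing data, and two readers limit miscalls. Scattered errors or occasional mutations on malt agar are unlikely to generate association across chromosomes. Finally, 999 permutations resolve P down to 0.001, and simulation noise would not plausibly carry 0.002 anywhere near 0.05.

Write up the estimate as it stands. With r̄d = 0.045 and P = 0.002 across 58 genotypes, you can be fairly confident in rejecting the random-mating expectation of linkage equilibrium in this plantation. The association is modest and is compatible with a mixture of asexual and sexual reproduction.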